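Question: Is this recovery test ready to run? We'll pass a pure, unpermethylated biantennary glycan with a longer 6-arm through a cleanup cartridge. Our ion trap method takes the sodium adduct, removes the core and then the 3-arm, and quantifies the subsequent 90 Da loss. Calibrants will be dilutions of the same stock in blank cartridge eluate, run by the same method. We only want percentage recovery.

Best answer: Ion suppression by cartridge residues is already covered by making the calibrants in blank eluate.

Your signal comes from an ion made in stages, and such a signal can depend on the sequence of those stages. Indeed, taking the 3-arm off last changes a 1→6 mannose's losses of 60, 90 and 120 Da from about 5:3.5:1 to about 4:6:1, for no known reason. That can suggest a false 1→3 component when the reference was made another way.

You, however, are comparing a known compound with itself by an identical route. Any enhancement of the 90 Da loss applies equally to samples and calibrants, and cancels. Run it as written, read the concentrations from the curve, and divide the amount recovered by the amount loaded.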